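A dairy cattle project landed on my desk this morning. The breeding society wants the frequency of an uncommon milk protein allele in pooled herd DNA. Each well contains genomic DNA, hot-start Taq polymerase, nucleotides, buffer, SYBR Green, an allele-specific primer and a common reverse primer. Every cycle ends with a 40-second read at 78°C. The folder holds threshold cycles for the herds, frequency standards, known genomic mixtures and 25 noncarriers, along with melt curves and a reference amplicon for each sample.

That long, hot read makes me pause. In real-time ligase chain reaction with a dye, I would cut it to the shortest reliable time, because the ligase seems to join probes even above their predicted melting temperatures. Those false products amplify and obscure rare alleles.

However, that requires active ligase and adjacent probes, and these wells contain neither. This is allele-specific PCR, where reading hot is an ordinary way to keep primer-dimer fluorescence out of the signal. I can leave the timing alone and analyse the data I have.

1. I'll inspect the melt curves to confirm that the intended product dominates in positive samples and is still double-stranded at 78°C.

2. I'll correct for DNA input by subtracting each sample's reference threshold cycle from its allele-specific threshold cycle. This gives ΔCt, which is a fair correction provided the two reactions have similar efficiencies.

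3. I'll fit the standards to ΔCt = a + b × log10(frequency), checking for flattening at the rare end, where mispriming on the common allele can dominate.

4. I'll take the mean m and standard deviation s of the noncarriers' ΔCt values. The detection limit is 10^((m − 3s − a)/b), and the quantification limit is 10^((m − 10s − a)/b). A straight calibration line would not tell me either of these on its own.

5. I'll estimate the known genomic mixtures as though they were unknowns and regress estimated on true log frequency. I want a slope close to one and an intercept close to zero.

6. I'll convert each herd's result with frequency = 10^((ΔCt − a)/b). Herds above the quantification limit get a number, those between the limits are reported as detected but not quantifiable, and the rest are reported as not detected.

If those checks pass, the society can have its report from the existing plates.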